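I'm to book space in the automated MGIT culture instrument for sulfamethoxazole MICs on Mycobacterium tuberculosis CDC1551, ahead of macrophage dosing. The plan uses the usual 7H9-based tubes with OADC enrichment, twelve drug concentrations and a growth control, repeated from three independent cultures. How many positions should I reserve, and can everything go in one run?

Before multiplying, I notice that every tube offers the same simple environment, although the answer is meant for a different one. If a vulnerability emerges only under a pressure that I never apply, all my replicates will agree in missing it. Engineered mammary cells show this in soft agar, where losing p53 can seem irrelevant until growth supplements are briefly withheld, possibly because plenty removes the stress that engages it.

My missing pressure would be something added: vitamin B12, which bacteria appear to get from their host but not from 7H9. These tubes would probably give too high an MIC for my purpose, and I'd centre the macrophage doses wrongly.

CDC1551 has a faulty MetH, so when B12 represses its alternative methionine synthase, MetE, folate is stranded and sulfonamides become much stronger. I need tubes without B12, with B12, and with B12 plus 1 mM methionine, for both CDC1551 and MetH-intact H37Rv. That makes 78 positions per repeat, or 234 altogether, which I'll spread over three runs. I don't know the size of the effect in this instrument, so I'll book a pilot first. It will start at 1 µM cyanocobalamin, titrate until the MIC stops moving, and check that the drug-free tubes still register growth.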